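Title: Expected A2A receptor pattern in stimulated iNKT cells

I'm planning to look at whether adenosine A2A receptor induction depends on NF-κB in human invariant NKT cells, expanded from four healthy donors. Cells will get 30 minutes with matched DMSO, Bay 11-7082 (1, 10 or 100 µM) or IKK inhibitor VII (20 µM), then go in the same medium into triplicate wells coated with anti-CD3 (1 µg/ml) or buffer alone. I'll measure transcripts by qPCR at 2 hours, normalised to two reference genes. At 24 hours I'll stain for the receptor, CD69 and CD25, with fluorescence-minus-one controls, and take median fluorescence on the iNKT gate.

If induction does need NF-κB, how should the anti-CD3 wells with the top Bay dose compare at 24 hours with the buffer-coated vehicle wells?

Let's follow the receptor from gene to fluorescence. Anti-CD3 activates NF-κB, the transcript rises, and protein accumulates. If we block only that pathway, we expect staining near the unstimulated level. But that requires cells that stay alive and maintain their baseline receptor for 24 hours.

So where does the Bay go? We transfer the cells in the same medium, so it goes with them. Bay 11-7082 is an electrophile that reacts irreversibly with cysteines in many proteins, including ubiquitin-conjugating enzymes and tyrosine phosphatases. Even around 10 µM it can kill lymphocytes over a day. Serum thiols will consume some, but they are unlikely to make 100 µM tolerable. We should expect most of these cells to die, whether or not receptor induction needs NF-κB.

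Next we wash, stain and gate. Fragmented cells are lost, and shrunken ones fall outside the scatter gate. Those remaining may have lost receptor, but they also leak and bind antibody nonspecifically, so our median could move either way. Fluorescence-minus-one controls omit the antibody and cannot reveal that binding. Low CD69 and CD25 won't reassure us either, because dead cells don't activate. The two-hour qPCR is less exposed, although normalising to reference genes can hide a general shutdown of transcription.

At 24 hours, then, we shouldn't expect the top-dose wells to look like healthy buffer-coated vehicle wells. Most likely we get few viable iNKT cells, no real induction, and a median that may fall below baseline or be inflated by dead-cell staining. That comparison can't test NF-κB dependence. We should add a fixable viability dye, absolute cell counts and inhibitor-only wells, and titrate Bay over roughly 0.5 to 5 µM, checking IKK inhibitor VII for toxicity too. A return towards baseline in viable cells with both inhibitors, backed by the early transcripts, would support dependence.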